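A biosensor user would naturally assume that protein leaking from a sensor in a tube will leak equally fast in a drop of the same buffer. Yet with tagged protein on nickel near pH 5.5, the drift practically vanishes in the drop. The departing molecules probably remain nearby and reattach.

A surface chemist might similarly assume that slower reagent flow always builds a thicker film. When diazonium and iodide streams coat graphite, however, very slow flow thins it, probably because iodine accumulates and captures the film-forming radicals. Both predictions overlook how a process changes the liquid it runs in.

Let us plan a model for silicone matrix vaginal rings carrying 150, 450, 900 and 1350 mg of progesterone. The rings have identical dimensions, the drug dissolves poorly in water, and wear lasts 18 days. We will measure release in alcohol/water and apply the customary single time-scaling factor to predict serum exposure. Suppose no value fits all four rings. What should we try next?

One factor assumes that moving into a small, slowly refreshed volume hinders every source equally. But the stronger the source, the more its output accumulates. Our drop is the vaginal fluid, about 0.5–0.75 mL, and what accumulates is dissolved drug. A factor suited to the lightest ring will therefore overpredict the heaviest.

The analogies cannot give us the shape of the failure. For these rings it is a plateau: above a threshold loading, delivery stops climbing while sink curves still spread apart, probably because the fluid saturates despite absorption. Check for the warning sign of overlapping aqueous curves, then assay worn rings at all four loadings. Fit each sink curve as a burst plus fast and slow exponential pools. Keeping the amounts fixed, divide both rates by a factor that reproduces that loading's mean loss during wear. Plot the four factors against loading, and predict only within that range.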